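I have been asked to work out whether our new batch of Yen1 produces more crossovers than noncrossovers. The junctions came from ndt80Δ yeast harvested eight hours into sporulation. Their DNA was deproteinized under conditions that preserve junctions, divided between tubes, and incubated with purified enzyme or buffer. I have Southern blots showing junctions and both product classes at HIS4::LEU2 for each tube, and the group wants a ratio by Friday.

Can I trust the buffer tube as my background? I would worry if Yen1 had been induced in living arrested cells. They keep making breaks, and the enzyme probably intercepts young intermediates headed for noncrossovers, so the control overstates the background. But this enzyme met deproteinized DNA. Nothing in either tube makes meiotic breaks or repairs them, and both began with the same products. I will subtract as usual, dividing the enzyme-minus-buffer crossover signal by the corresponding noncrossover difference. A ratio near one will mean little or no preference.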